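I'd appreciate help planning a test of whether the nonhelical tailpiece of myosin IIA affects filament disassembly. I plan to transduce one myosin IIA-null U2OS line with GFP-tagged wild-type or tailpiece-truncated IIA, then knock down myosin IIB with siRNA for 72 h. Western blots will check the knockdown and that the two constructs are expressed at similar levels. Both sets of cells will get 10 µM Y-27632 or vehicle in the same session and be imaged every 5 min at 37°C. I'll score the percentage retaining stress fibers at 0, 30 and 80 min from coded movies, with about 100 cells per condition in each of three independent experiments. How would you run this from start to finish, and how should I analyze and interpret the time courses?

ROCK inhibition lets phosphatase dephosphorylate the regulatory light chain, favouring filament disassembly. With endogenous IIA absent and IIB depleted, the response should mainly reflect the introduced construct.

Slower loss could arise if the mutant cells retained more light-chain phosphorylation. However, the light chain binds the neck, far from the tailpiece, and both populations share a parental line, kinases and drug exposure. Mimicking a clear delay would require substantially different inhibition, which is unlikely. A phospho-light-chain blot is optional support. The truncation could also increase starting assembly, so that fibers take longer to disappear. This would still be a tailpiece effect, but baseline intensity should be recorded before attributing it to a slower rate.

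The plan is sound as it stands. Use N-terminal GFP to leave the tail free, sort for matched expression, and transfect the siRNA. Replate onto identically coated glass about a day before imaging, and collect parallel lysates at 72 h. Define retention beforehand, for example as at least three GFP-positive fibers spanning a set length. Record a baseline, add prewarmed drug or vehicle, and follow the same cells for 80 min with low illumination, logging any that detach. Plot the percentages at 0, 30 and 80 min for each experiment, and compare the vehicle-corrected decline between constructs, paired by experiment. The intervening frames give each cell's time to fiber loss, with persistent cells censored at 80 min. Wild-type cells will probably lose most fibers within roughly 30 min, and the mutant is likely to lag. Greater retention at 30 min with convergence by 80 indicates delayed disassembly, while retention at both indicates a stronger defect. Either supports a role for the tailpiece in filament disassembly in cells, whereas overlapping curves indicate no detectable role under ROCK inhibition.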